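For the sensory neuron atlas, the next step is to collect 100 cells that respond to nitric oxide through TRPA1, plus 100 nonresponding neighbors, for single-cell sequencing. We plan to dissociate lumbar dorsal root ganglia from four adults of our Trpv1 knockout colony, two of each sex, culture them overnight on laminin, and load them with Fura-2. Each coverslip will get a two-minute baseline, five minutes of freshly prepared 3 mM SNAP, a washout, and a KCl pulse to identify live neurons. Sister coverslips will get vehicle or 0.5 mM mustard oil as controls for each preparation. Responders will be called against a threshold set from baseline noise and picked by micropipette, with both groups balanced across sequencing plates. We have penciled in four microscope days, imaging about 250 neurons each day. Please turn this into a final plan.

Four days gives us about 1,000 neurons, so we need 10% to respond even if every pick succeeds, and about 15% if we lose a third during picking and library preparation. That might be reasonable for SNAP in wild-type cultures, but there nitric oxide can act through both TRPV1 and TRPA1. We have removed one route, and many TRPA1 neurons would normally have had both. What remains could be small responses in only a few percent of cells. We can't predict the fraction confidently, but at 3% we would finish with about 20 usable responders.

Would mustard oil warn us? Probably not, because 0.5 mM is a much stronger stimulus and could give a healthy response in a preparation that barely notices SNAP. Rarity would also undermine the labels. If drift or spontaneous activity carries 1% of neurons over a threshold set from just two minutes of baseline, a third of our responders could be false. Vehicle will measure that background, though it won't reveal SNAP responses that bypass TRPA1.

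We are less worried about transcription induced by culture or KCl, since responders and neighbors share those exposures. Plate effects are already balanced, and fresh SNAP takes care of donor decay in storage. Raising the dose to improve yield would mostly invite nonspecific responses.

We'll therefore make the first day a pilot with one mouse, running the planned sequence and controls alongside SNAP coverslips treated with the TRPA1 blocker A-967079. The blocker-sensitive response rate, multiplied by expected recovery, will set the schedule before we commit the other animals. Near 15%, we continue essentially as planned. Near 3%, we need about 5,000 neurons, or twenty days at our present throughput, and must book accordingly. If SNAP is indistinguishable from the vehicle and blocker conditions, we hold off on sequencing.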